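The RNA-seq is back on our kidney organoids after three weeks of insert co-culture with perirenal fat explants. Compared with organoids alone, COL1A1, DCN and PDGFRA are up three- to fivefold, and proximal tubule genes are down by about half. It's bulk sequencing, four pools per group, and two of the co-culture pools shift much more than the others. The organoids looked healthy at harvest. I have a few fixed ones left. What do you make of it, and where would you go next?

Most likely the co-culture pools contain more stroma, which could dilute the tubule signal without any tubule damage. Expansion of the organoids' own stroma is my first guess, but fat-derived cells could have got in. Over three weeks, fibroblasts may enter even 0.4 µm inserts and coat healthy-looking tissue, though this varies between setups. True fibrosis comes third.

Collagen genes can't tell you whose stroma it is, so check your existing reads for fat donor SNPs (or sex or species mismatches), particularly in the two strong pools, and see whether those share a batch or donor. Raised HAVCR1, VCAM1 and ACTA2 would favor injury and fibrosis.

Then stain fixed organoids from both groups for LTL, PDGFRA and KIM-1. Normal tubules amid extra stroma suggest dilution, while KIM-1-positive ones suggest injury.

Repeat with hanging 0.4 µm inserts, since cells might crawl along the floor, and recheck for fat donor reads. Add a filtered, fat-conditioned medium arm. If that reproduces the shift, secreted factors are enough to cause it.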